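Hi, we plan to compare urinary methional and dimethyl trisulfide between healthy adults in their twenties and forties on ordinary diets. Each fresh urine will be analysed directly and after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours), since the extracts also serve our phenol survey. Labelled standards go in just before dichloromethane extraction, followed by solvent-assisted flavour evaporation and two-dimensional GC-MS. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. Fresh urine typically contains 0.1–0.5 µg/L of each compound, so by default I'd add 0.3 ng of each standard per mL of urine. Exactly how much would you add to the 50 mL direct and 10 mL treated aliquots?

Your default gives 15 ng of each standard in 50 mL and 3 ng in 10 mL. At 0.3 µg/L, the calibration covers analyte concentrations of 0.06–1.5 µg/L. Fresh urine would give ratios of about 0.33–1.7, comfortably inside that range, with some room for diet, hydration and age. Losses during extraction and evaporation affect analyte and standard alike, so they don't change the choice.

The treated aliquot, however, will have spent 15 hours warm with a crude enzyme mixture before you spike it. Neither compound is an obvious direct product of glucuronide or sulfate cleavage, but snail preparations contain other activities and bring material of their own. Methionine can be degraded to methional and to methanethiol, a precursor of dimethyl trisulfide. Urine contains methionine on the order of milligrams per litre, so converting just 0.1% would add roughly a microgram per litre. A urine starting at 0.5 µg/L needs only a threefold rise to reach your calibration ceiling.

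Evaporation or further reaction could instead lower the concentrations, and standards added afterwards won't correct for that. I would expect net formation, possibly by an order of magnitude or more, but that is a chemical guess. The fresh concentrations cannot supply an exact spike for the treated samples, and an arbitrary increase could put you off the other end of the curve.

Add 15 ng of each standard to the 50 mL direct aliquots. For the treated aliquots, the risk of exceeding the calibration is too substantial to commit to 3 ng. First treat a few urines from both age groups and spike replicate 10 mL portions with 3, 30 and 300 ng, then set each standard to the typical amount of its analyte found. Include enzyme-free urine and enzyme-only incubations in that pilot, so that material generated by the procedure isn't read as excreted conjugate.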